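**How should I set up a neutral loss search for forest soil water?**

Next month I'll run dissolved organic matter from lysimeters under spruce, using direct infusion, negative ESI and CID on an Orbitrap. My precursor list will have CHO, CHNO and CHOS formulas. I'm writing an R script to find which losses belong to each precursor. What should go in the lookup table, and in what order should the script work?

**Best answer**

Put P, Cl and F losses in the table, and apply your formula filter last. Some precursors in this kind of sample, especially the CHOS ones, match losses with elements their formulas lack. An early filter silently drops those rows. There isn't much evidence on how common they are, so have your script count them.

Use thousands of losses from negative-mode reference spectra. Recalibrate on CO₂ and H₂O losses, keep peaks with no formula, and join all precursor-minus-product differences in each window to the table at ±0.0002 Da. Add a column showing whether each loss needs an element absent from the assigned formula.

Inspect big, well-fragmented peaks first, expecting mostly agreement. Peaks that scarcely fragment should return almost nothing. That speaks against rampant chance matching, though any one hit could still be luck. An unresolved ion or a misassignment could also explain a conflict, and nobody has settled which applies.

Have the script output "keep" for agreement, "inconclusive" for few hits and "uncertain" for recurring conflicts. Don't report an extra element without independent confirmation.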